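When does one band mean two things? In reverse-transcription PCR, a gene's message and the transcript of a spliced copy elsewhere in the genome can yield equally long products. Even a successful knockout then appears to express the gene.

In antibody Fab production, two heavy chains sometimes pair in place of one heavy and one light. This dimer matches Fab on a gel but binds no antigen, inflating the apparent yield. Both errors come from treating a shared size as a shared identity.

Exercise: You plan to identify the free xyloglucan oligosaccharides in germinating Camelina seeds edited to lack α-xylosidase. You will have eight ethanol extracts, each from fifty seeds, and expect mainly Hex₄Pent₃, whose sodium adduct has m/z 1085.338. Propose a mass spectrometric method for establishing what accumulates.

Solution: Routine MALDI-TOF also sorts by size alone. At 1101, the expected potassium adduct corresponds to the true transcript or Fab, and an oxidized sodium adduct to its double. Confusing them would make the pool seem purer than it is.

Germinating Arabidopsis seeds without α-xylosidase can accumulate much oxidized oligosaccharide, so check Camelina before attributing a 16 Da step to potassium. Dry the extracts, redissolve them in water and run high-resolution negative-mode LC-MS/MS. Seek the unmodified ion at 1061.341 and a partner 15.995 Da above it. If the partner appears, fragment it, and report reducing-end oxidation if its cross-ring loss is 136 Da rather than 120.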